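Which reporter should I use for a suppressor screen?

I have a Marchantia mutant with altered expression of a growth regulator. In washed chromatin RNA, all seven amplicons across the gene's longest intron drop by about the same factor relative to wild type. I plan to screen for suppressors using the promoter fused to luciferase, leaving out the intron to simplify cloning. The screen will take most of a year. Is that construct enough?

It could miss your effect entirely, because a uniform drop does not establish reduced initiation. Excised introns may survive even urea washes. When degraded slowly from their 5' ends, they add signal mostly at the 3' end and hide the slope that faster splicing should create. That is unlikely for typical long mammalian introns, but plant evidence is thin and indirect, so check your gene.

Run the same amplicons on total RNA, calibrated with genomic DNA. Look at wild type alone first. If its signal declines along the intron, lariat degradation is faster than elongation, and a mutant/wild-type ratio climbing toward the 3' end suggests slower splicing. If wild type rises, that climb suggests faster splicing, provided degradation is unchanged.

Then fit both fractions' ratios using S(x) = F[(L − x)/v + 1/ks + f·x/kd], for position x, intron length L, initiation F, processing rate ks and lariat degradation speed kd. Constrain elongation speed v by polymerase profiling. Fix f at 1 for total RNA and estimate one retained fraction for chromatin. If processing changes, keep the intron in your reporter.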